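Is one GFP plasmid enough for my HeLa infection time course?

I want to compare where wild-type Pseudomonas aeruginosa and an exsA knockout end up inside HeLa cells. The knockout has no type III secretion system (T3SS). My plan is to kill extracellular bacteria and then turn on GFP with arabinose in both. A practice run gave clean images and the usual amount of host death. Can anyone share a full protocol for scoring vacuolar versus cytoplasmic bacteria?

Plan on two plasmids. In bacteria carrying inducible GFP, arabinose can cut effector secretion and cytoplasmic spread. The knockout is confined to vacuoles regardless, so matching labels tend to make the strains look too alike. Normal host death does not rule this out, and neither do bright images or viable counts.

1. Label wild type, and any other secretion-competent strain, with a T3SS-promoter GFP reporter in place of the inducible plasmid. Cytoplasmic bacteria reliably express it without an inducer.
2. Leave inducible GFP in the knockout, because it lacks the activator that the reporter needs.
3. Run a pilot with wild type under each label, comparing the fraction of invaded cells that show cytoplasmic spread.
4. Grow four wild-type cultures, with and without the inducible plasmid, each with and without arabinose. Trigger secretion with 2 mM EGTA, precipitate the supernatant proteins, and run a gel with loading normalized to culture density. Your original plan is reasonable only if both secretion and spread are preserved.
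5. For the main experiment, infect at a multiplicity of 10.
6. At 3 hours, replace the medium with medium containing 200 µg/mL amikacin and propidium iodide.
7. At 3.5 to 3.75 hours, dilute 10% L-arabinose tenfold into the knockout wells only, giving 1%.
8. Image every hour from 4 to 20 hours. Among invaded cells that exclude propidium iodide, calculate the fraction with cytoplasmic spread. Do not compare intensities, because the promoters differ.
9. Report the wild-type result as applying to T3SS-expressing bacteria. The reporter misses those that stay off and so undercounts the vacuolar population. For the full distribution, add inside/outside antibody staining of parallel fixed wells.

The pilot matters because the evidence rests on one strain background and one construct, with the mechanism unresolved. Using less arabinose is not an established remedy, and heavy GFP expression might affect the knockout too.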